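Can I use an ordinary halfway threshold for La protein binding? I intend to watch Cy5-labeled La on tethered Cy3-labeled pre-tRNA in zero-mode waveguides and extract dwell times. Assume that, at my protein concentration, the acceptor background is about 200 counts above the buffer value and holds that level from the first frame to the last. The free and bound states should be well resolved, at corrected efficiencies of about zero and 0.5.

Yes, once you subtract the background. The halfway rule gets into trouble when acceptor signal wanders during a trace with no matching fall in the donor, pushing apparent FRET over the line. Such traces need a donor drop as a condition for each call. Your extra 200 counts stay the same throughout, so one subtraction removes them from every frame. Subtract each channel's background, leave out donor blinks and bleaching, calculate acceptor/(acceptor + donor), and take your dwell times from the runs above 0.25.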